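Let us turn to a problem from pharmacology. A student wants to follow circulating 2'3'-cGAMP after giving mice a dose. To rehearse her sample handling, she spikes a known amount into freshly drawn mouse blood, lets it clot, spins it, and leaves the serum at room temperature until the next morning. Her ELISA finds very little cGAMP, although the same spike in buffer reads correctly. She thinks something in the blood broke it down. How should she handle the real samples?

Collect the blood straight into tubes that already contain an ENPP1 inhibitor. Her explanation is the natural one, and she should act on it. Blood carries soluble ENPP1, which goes on cutting cGAMP after the sample leaves the animal.

When would I warn you against assuming that serum destroys cGAMP? I would do so if you were culturing cells in charcoal-stripped fetal bovine serum. That material can lack the activity, so most added cGAMP may still be there the next day unless the cells bring their own enzyme. But look at what is in her tube. It came directly from a mouse, and all she did was clot it and spin it. She has every reason to expect active enzyme.

So she proceeds in the standard way. She keeps the inhibited blood cold, separates it promptly and freezes the samples. Before dosing any animals, she spikes tubes with and without inhibitor and divides the measured concentration by the expected one. Restored recovery with inhibitor would confirm both her diagnosis and her collection procedure.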